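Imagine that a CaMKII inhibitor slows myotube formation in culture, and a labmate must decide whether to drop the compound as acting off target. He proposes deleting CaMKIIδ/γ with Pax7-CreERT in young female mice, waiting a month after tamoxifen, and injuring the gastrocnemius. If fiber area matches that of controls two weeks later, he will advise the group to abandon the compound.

That stopping rule asks too much of a negative result. Even three months after tamoxifen, dormant satellite cells can test positive for CaMKII. Normal fibers would say little about the drug unless he knew that the kinase was missing during repair.

I would have him injure one leg in a few knockouts and controls, allow regeneration, and sort satellite cells from both sides. He should assay recombination and protein without culturing, and resolve any shortfall in deletion or purity.

Should efficiently recombined cells lose the protein only on the regenerated side, a second injury might reveal a role that the first understates. He should then pilot reinjury at eight weeks against his original plan, reading area 14 days later, with Cre-negative littermates and Cre-only controls. A separate cohort should establish protein loss, fiber size and Pax7-positive cell numbers before reinjury. Groups must be large enough to resolve a deficit of around 10–15%.

He should keep the compound until he can compare its effect with a verified loss of protein.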